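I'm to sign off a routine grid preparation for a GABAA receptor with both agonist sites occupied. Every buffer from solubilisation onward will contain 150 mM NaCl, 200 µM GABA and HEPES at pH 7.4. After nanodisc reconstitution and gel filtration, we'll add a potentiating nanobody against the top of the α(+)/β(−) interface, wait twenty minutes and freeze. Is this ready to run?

A protein that stabilises shut binding sites makes me ask what will be in them when it arrives. If they are empty, it may lock the ligand out. This sort of nanobody can apparently do so at long range, closing loop C on the β subunit it touches so that later GABA fails to fill that pocket.

For that, it has to meet the receptor before GABA does. Here GABA is in every buffer, so the receptor will have spent hours at a saturating concentration, and the column won't remove it. The nanobody will be binding receptors that are already loaded, which is the order that gives the fully occupied complex.

I'll approve the plan unchanged: purify in the stated buffer, add nanobody, wait twenty minutes and freeze.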